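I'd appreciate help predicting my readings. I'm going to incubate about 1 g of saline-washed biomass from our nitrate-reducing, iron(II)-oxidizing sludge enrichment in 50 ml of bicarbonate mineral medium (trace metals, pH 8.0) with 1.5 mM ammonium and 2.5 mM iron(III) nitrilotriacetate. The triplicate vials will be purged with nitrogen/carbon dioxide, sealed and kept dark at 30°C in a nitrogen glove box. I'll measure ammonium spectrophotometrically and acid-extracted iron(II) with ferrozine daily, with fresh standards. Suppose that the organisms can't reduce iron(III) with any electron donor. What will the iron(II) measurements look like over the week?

An iron(III) ion entering the vial is held by nitrilotriacetate in warm, dark, oxygen-free medium. At pH 8 it may gradually hydrolyse and precipitate, but it remains ferric. It meets ammonium constantly, yet the two do not react at a useful rate under these conditions. Its chelator can donate electrons when illuminated, but darkness closes that route, and micromolar trace metals cannot supply much against 2.5 mM iron. Chemical reduction by the medium should therefore be negligible.

The ion next meets the biomass. By assumption, the cells cannot reduce it, and without nitrate they have little means of oxidizing iron(II) either. They may, however, arrive encrusted with minerals containing iron(II), which saline will not remove and acid will dissolve. Every 5 µmol carried over adds 0.1 mM, so the starting value could be appreciable, but it would be present from day zero. Cell thiols could also reduce a little iron. A gram of wet biomass might offer roughly a few micromoles against 125 µmol of iron(III), giving a small early increase that stops when they are spent.

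At sampling, the ion encounters acid, ferrozine and possibly light for the first time. Ferric nitrilotriacetate can be photoreduced, and ferrozine traps the product, so a sample left on a bright bench can slowly gain colour. With shaded extracts and a prompt, fixed reading time, this should be a small, consistent offset. A biomass-free sample of the medium would measure it, which iron(II) standards alone would not.

The iron(II) readings should stay essentially flat over the week, near their day-zero value, with ordinary sampling scatter and perhaps an early rise of roughly 0.1 mM or less. The baseline may be above zero because of carried-over iron, but there should be no sustained accumulation towards 2.5 mM and no ammonium loss coupled to iron reduction.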